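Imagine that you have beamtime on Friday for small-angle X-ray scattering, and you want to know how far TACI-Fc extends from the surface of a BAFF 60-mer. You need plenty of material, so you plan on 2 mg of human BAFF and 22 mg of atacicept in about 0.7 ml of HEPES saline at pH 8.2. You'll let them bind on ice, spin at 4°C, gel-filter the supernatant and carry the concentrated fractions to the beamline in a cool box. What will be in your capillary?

You will have mostly free atacicept, I'm afraid. Watch that tube on ice and you'll see a heavy precipitate form. Your complex is in it, and the centrifuge packs it into the very part you meant to discard.

Now, you may be thinking that a particle with so many binding sites, mixed with a two-armed receptor, must be crosslinked beyond rescue. But let the tube reach room temperature and the precipitate dissolves. Chill it and the precipitate returns.

So keep that pellet, and park the supernatant until you've recovered the complex. Take the pellet up in the same buffer at room temperature, run your sizing column at room temperature and collect the early peak, in front of the free receptor.

Aggregates can hide in an early peak, and they distort scattering badly, so look at a negative stain before you travel. You want individual coated particles around 340 Å across, next to a BAFF-only control at around 220 Å. Then leave the cool box behind, carry the sample and its matching buffer at room temperature, and ask the beamline staff to set the sample holder to match.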